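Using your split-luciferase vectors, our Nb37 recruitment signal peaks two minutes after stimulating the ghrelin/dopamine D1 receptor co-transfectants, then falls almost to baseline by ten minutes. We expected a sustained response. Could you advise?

First check whether the peak is really Gs. Nb37 can also report Gq/11 activation, which gives a fast, brief signal at the plasma membrane, and the ghrelin receptor couples strongly to Gq/11. Whether that explains your peak needs testing. Pretreat for 30 minutes with the Gq/11 inhibitor YM-254890 (1 µM, kept in throughout) or matched DMSO, each with its own vehicle wells. Take the response that survives as your estimate of Gs, and if the traces match, drop the inhibitor.

A transient Gs response may also be real. Nb37 binds the open, nucleotide-free state of Gαs, so it follows ongoing activation, which can fall as D1 desensitizes even while cAMP stays high. A nearly complete loss by ten minutes does warrant checking the detection chemistry, though.

Look at the raw counts from vehicle wells. If they also fall, substrate depletion or signal drift is contributing. Let the signal settle for 10 to 15 minutes before stimulation, and divide each baseline-normalized trace by the vehicle trace. Bright wells consume substrate faster, so also try five- to tenfold less sensor DNA.

If you are using dopamine, it oxidizes readily in culture medium, and its oxidation products can interfere with luminescence. Prepare it fresh with about 100 µM ascorbate, including the same in the vehicle, or compare a more stable agonist such as SKF 81297 at 1 µM.

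The quickest test of the chemistry is to make separate additions to parallel wells at ten minutes. Recovery with fresh substrate, beyond that seen in vehicle wells, indicates depletion. Recovery with fresh agonist suggests ligand loss, provided the first dose was saturating. If neither helps, add 10 µM isoproterenol to cells cotransfected with a little beta2 receptor. A new peak shows that the sensor still works and, if the first peak survived YM-254890, points to D1 desensitization. You can follow that up with 30 minutes of pretreatment with 30 µM compound 101, a GRK2/3 inhibitor, or with arrestin-knockout cells. Other kinases also act on D1, so the rescue may be partial.

Include D1 alone at matched surface expression, since the ghrelin receptor is highly constitutively active and may alter D1 signaling or trafficking. If your other fragment is on the receptor or anchored at the plasma membrane, the signal can also fade as Gαs or receptor moves inside the cell.

If the transient survives these checks, report the peak and area under the curve, and use a live-cell cAMP sensor without IBMX to test whether downstream signaling persists.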